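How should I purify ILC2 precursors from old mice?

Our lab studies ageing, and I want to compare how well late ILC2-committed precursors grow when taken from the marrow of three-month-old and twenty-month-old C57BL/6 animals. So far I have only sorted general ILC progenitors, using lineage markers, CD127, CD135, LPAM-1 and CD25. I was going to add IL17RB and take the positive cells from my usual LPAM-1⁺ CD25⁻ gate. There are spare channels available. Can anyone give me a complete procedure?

The most important change is to stop requiring LPAM-1 (α4β7). It is bright on uncommitted progenitors but drops as cells acquire IL17RB, so your usual gate would exclude most late precursors. You also need ST2, because about 5% of ILC2s are CD25⁻ and could pass for precursors. Add ST2, IL18Rα and PD-1 along with IL17RB, then proceed as follows.

1. Prepare fluorescence-minus-one controls. Within the sample, uncommitted progenitors provide the positive reference for PD-1 and IL18Rα, and ILC2s provide it for ST2 and IL17RB.
2. Gate live singlets negative for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
3. Keep CD127⁺ CD135⁻ cells. Acquire α4β7 and CD25 for information only.
4. On a plot of ST2 against IL18Rα, take the ST2⁻ IL18Rα⁺ cells. Committed precursors still carry IL18Rα, which disappears only once ST2 is on.
5. Display PD-1 against IL17RB and sort the PD-1⁻ IL17RB⁺ late precursors. The double positives are early committed precursors, and PD-1⁺ IL17RB⁻ cells are uncommitted progenitors.
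6. Overlay α4β7 for those three fractions, expecting it to run from high in progenitors to low in your target. Before adding any further gate, backgate to see how many targets it would cost.
7. Confirm in a separate aliquot that T-bet and RORγt are absent. GATA3 cannot settle the stage, since it is already high in progenitors and dips a little in late precursors.
8. Plate the sorted cells on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml. By day five, most progeny should be CD25⁺ ICOS-high ILC2s.

The evidence for this sequence is still narrow, and the markers may behave differently in old or inflamed marrow. Do steps 6 to 8 at both ages before interpreting a growth difference. You would need clonal assays to claim that every cell is committed.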